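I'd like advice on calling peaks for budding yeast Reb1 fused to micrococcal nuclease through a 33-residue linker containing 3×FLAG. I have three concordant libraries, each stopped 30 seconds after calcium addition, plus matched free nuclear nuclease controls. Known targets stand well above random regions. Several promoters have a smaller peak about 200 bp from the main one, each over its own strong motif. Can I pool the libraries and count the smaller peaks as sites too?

Peaks like these form when a bound factor holds the nuclease beside DNA and calcium switches it on. Occupied sites are cut within seconds. After many minutes, additional peaks with poor motifs can appear near them, possibly through nonspecific cutting of open chromatin. Those need independent validation, and pooling late libraries with early ones would mix them into the site list.

All your libraries were stopped at 30 seconds, and the smaller peaks have strong motifs of their own. That concern does not apply, so go ahead and pool.

Multiply fragment-end counts by genome size divided by mapped fragments, treat the controls the same way, and subtract them. Call peaks with your usual threshold and replicate criteria, keeping the neighboring peaks whenever they pass. Being close to a larger peak is no reason to discard them.

If you also want orientation, align matches with p < 0.001 by strand and average ends per base over 100 bp. A favored flank indicates direction, although equal flanks would not exclude oriented binding.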